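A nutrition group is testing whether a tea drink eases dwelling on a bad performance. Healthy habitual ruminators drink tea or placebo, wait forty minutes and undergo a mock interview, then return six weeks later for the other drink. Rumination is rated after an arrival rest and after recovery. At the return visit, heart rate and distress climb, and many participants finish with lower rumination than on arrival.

**Do heart rate and distress show that rumination was induced?**

No. Both can keep responding to a repeated stressor while reliable rumination increases over early rest dwindle from around two in five people to almost nobody.

**Do the lower scores demonstrate relief?**

No. Rumination could have fallen during the wait and then risen with the interview, still ending below its arrival level.

**What should the group change?**

It should add a rating immediately before the interview and check both baselines at each visit. Because the pattern is unverified for this protocol, it should pilot both exposures.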